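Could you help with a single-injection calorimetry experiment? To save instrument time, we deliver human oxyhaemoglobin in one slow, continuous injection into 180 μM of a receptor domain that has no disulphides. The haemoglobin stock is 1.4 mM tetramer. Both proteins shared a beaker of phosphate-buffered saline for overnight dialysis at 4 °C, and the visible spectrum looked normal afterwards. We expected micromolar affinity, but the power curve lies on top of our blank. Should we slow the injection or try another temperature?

What stands out is that your oxyhaemoglobin spent a night at 1.4 mM with no reductant. That treatment can leave the proteins unable to bind despite the cold, probably because autoxidation releases superoxide and peroxide that attack side chains. Your spectrum reports on the haem and cannot rule this out. Any damage happened before loading, so continuous injection is just as vulnerable as stepwise injection. Treat the run as inconclusive and proceed as follows.

1. Start again with fresh batches of both proteins. Adding reductant to the old ones may not rescue them, but keep the old haemoglobin as a control.
2. Dialyse the new batches overnight at 4 °C against plenty of phosphate-buffered saline with freshly added 1 mM β-mercaptoethanol, or 70 μL of neat liquid per litre. This is the essential change. Make all dilutions with that dialysate.
3. Establish binding with 2 μL injections of about 1.3 mM tetramer into 130–200 μM receptor at 25 °C, then return to continuous delivery.
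4. For each mode, subtract a matching full run of haemoglobin into dialysate, which captures the heat of tetramer dissociation. Expect a stoichiometry of 0.5 if each αβ dimer takes one receptor.
5. Check the answer in reverse. Gel-filter both proteins into one buffer, immediately titrate 600–800 μM receptor into 20–40 μM haemoglobin, and subtract receptor injected into buffer. This can work without reductant and should give a similar affinity, provided solubility allows saturation.
6. Try a known binder on the old and protected haemoglobin. Binding to only the protected sample implicates handling. This check matters because the advice rests on limited experience, without direct measurement of oxidation.

If protected samples still give nothing, change the temperature to look for a near-zero enthalpy, and confirm any negative by pull-down or NMR.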